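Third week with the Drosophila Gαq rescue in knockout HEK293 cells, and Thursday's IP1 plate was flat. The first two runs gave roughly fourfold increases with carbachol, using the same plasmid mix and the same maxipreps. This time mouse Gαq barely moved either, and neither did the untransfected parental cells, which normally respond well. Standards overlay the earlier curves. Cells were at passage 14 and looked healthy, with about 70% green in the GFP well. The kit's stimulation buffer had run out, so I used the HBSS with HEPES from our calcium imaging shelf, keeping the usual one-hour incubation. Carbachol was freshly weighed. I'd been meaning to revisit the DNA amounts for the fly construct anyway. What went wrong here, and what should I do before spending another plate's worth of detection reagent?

The buffer swap is almost certainly the cause. The kit's stimulation buffer contains lithium chloride to block IP1 breakdown, and imaging HBSS normally has none. That explains why even the parental cells went flat, while the standards, which don't depend on accumulation, looked normal.

1. Get more stimulation buffer, or add LiCl to your HBSS with HEPES at the kit's concentration, usually 50 mM. That is about 2.1 mg/mL of anhydrous LiCl. For a closer match, follow the recipe in the kit insert.
2. Use it for both the cells and the carbachol dilutions, so the lithium isn't diluted during stimulation.
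3. Test parental cells with and without lithium, each with and without 100 µM carbachol, for the usual hour. Triplicates take only twelve wells plus a few standards, and a response only with lithium confirms the diagnosis.
4. If both stay flat, compare fresh kit buffer and another carbachol stock, then thaw an earlier passage if needed.

Once the parental response is back, repeat the rescue with the same plasmid mix. Leave the fly DNA amounts alone for now, since they worked twice and Thursday's plate says nothing about them.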